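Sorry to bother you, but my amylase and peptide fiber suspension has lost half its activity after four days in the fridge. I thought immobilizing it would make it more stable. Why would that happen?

My best bet is that the fibers have settled or bundled, so you are sampling less enzyme or the starch can't reach it. Immobilization often protects against unfolding, but starch is bulky and penetrates clumps poorly. Resuspend thoroughly with a cut pipette tip and assay with mixing. If activity returns, that was it.

Next comes leakage, which looks like lost activity if you wash or pellet the fibers before assaying. Spin an aliquot and test both fractions. An active supernatant calls for less salt in the storage buffer or light crosslinking, starting with 0.1% glutaraldehyde for 30 minutes on a small portion in amine-free buffer.

If total activity stays low, suspect calcium loss, since most alpha-amylases need it to stay folded. Washing removes it, and phosphate, citrate, EDTA or acidic peptides can tie it up. Try a few hours in 20 mM HEPES or MOPS at pH 7 with 2 mM calcium chloride, though recovery may be partial. Microbial growth is less likely in four days, but remake anything that smells off using filtered buffer.

Store the next batch unfrozen in that calcium buffer beside some free enzyme, and assay both on days 0, 1 and 4. If only the fiber sample fades despite good mixing, try adding 1 mg/mL BSA after loading to limit damaging surface contact.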